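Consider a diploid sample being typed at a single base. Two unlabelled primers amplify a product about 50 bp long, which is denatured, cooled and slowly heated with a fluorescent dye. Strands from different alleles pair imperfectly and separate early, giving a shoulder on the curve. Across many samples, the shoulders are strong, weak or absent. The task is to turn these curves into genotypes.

Calling weak shoulders homozygous can erase real heterozygotes. Suppose a primer mismatch, even a 5' one, delays one allele by d doublings. Its copies then match the primer, so the deficit persists. The favoured allele's share is p = 2^d/(2^d + 1), and random pairing gives 2p(1-p) heteroduplexes. Two lost doublings therefore reduce 50% to 32%, shifting the curve toward the matched homozygote.

This is theory with limited experimental support. When heterozygote shapes differ, sequence both primer sites using outside primers in strong-, weak- and no-shoulder samples, and replace the assay if either site varies.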